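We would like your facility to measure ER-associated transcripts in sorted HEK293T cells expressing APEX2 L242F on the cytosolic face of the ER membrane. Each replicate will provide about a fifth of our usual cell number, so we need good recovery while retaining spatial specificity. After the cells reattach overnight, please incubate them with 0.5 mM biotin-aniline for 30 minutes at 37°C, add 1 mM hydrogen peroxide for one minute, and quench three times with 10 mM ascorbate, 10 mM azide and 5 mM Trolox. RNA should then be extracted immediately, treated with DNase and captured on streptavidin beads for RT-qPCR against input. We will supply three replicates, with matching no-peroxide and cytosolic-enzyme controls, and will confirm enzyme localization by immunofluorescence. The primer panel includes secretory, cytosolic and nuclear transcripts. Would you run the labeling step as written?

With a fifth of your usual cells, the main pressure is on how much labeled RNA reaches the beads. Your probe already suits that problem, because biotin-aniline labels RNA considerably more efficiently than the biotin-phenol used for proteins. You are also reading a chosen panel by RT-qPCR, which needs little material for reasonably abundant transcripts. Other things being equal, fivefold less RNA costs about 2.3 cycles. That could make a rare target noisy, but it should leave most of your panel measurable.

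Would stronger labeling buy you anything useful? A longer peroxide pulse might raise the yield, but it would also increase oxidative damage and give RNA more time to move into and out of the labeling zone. The other setting we can raise is the probe concentration, which leaves the labeling window unchanged. First principles cannot tell me whether 0.5 mM is already enough, or whether more would spread the label beyond the ER. The answer so far comes from limited experimental data in HEK293T cells: the customary dose sacrifices RNA yield, and 5 mM biotin-aniline improves recovery with no evident cost in specificity. Cells also tolerate the probe well at that level. You should stay with biotin-aniline, because concentrated biotin-phenol does pick up more distant transcripts.

How many of your lost cycles this will win back is uncertain. Before the sorted samples arrive, we can label a few ordinary wells of your expressing cells at each concentration and check that percent recovery improves while the ratio of secretory to nuclear signal is maintained.

So I would make one change, using 5 mM biotin-aniline for the 30 minutes at 37°C, including in the no-peroxide and cytosolic-enzyme controls. Your 1 mM peroxide pulse, quenching and extraction can stay as written, and your scarcest targets will have a better chance of being measured.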